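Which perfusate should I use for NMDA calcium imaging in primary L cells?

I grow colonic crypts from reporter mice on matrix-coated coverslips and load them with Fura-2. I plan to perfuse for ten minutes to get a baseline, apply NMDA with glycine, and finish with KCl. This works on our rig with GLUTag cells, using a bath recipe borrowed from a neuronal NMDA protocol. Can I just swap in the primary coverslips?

First see whether that recipe leaves out Mg²⁺, as many do to relieve NMDA channel block. Established crypts can let go of their substrate quickly in such a bath, and perfusion will carry them away. Normal calcium does not ensure adhesion, probably because integrins need magnesium, and your GLUTag experience won't predict what crypts do.

Load, rinse and perfuse with 1.2 mM MgCl₂ to begin with. If you want less during recording, try spare coverslips at 1.2, 0.6, 0.3 and 0.1 mM, using your real flow rate and duration. Count crypts in the same fields at the start and end. Use the lowest concentration at which attachment, cell health, baseline ratio and positive-control responses resemble those at 1.2 mM. This check matters because the warning is one lab's observation, without a measured threshold.

Residual block means that a silent cell may still have functional receptors. If you can't lower magnesium, try mild KCl depolarization against a matched KCl-only control. Always review the images, since a lifting crypt can distort a trace.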